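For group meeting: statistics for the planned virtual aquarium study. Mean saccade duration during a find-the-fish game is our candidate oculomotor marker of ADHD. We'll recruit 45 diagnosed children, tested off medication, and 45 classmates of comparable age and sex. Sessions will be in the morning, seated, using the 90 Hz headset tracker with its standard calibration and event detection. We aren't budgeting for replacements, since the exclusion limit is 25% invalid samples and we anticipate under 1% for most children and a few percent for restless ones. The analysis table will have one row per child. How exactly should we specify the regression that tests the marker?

The natural starting point is a regression of each child's mean saccade duration on diagnosis, age and sex. One row per child avoids treating saccades as independent, while medication, posture and time of day are controlled by design. Sampling every 11 ms is coarse for saccades lasting a few tens of milliseconds, but rounding error should largely average out over many events.

Missing samples initially look harmless, since everyone should fall far below the exclusion limit. However, the relevant comparison is with time spent in saccades. Three saccades per second at 40 ms each occupy only 120 ms of every second, and 3% invalid data occupies 30 ms. If the detector absorbs blinks or tracking gaps into saccades, or labels everything between fixations as a saccade, the mean could rise by up to about 10 ms. Even a fraction of that could rival a real group difference. Because restless children will probably be concentrated in the ADHD group, tracking loss could produce a convincing false marker without anyone being excluded. Whether this detector behaves that way is unknown, but the risk is substantial enough to shape the primary analysis.

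The recommended model is a linear regression of log mean saccade duration on ADHD status, age, sex and each child's percentage of invalid samples, entered continuously. Test the ADHD coefficient two-sided with heteroscedasticity-robust standard errors, and report its exponential as a duration ratio with a 95% confidence interval. Because a linear covariate may not fully correct a few very long false events, also recompute the means after discarding saccades that contain or adjoin invalid samples, and refit the same model. Saccade duration should count as a candidate marker only if the group difference survives both the adjustment and that cleaning.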